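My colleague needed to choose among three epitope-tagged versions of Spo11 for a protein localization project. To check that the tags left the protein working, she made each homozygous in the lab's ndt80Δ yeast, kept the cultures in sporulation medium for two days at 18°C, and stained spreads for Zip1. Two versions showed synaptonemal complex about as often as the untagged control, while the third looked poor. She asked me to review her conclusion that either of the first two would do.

These slides cannot clear either tag. A tag can weaken Spo11, and a lengthy ndt80 block can bring even severely weakened versions up to some synapsis in almost all nuclei. Because other versions benefit little, the order is also uncertain, and the untagged control cannot reveal the problem.

She should repeat the test in NDT80 diploids at her project's temperature, sampling each at the prophase peak found in a pilot time course. Red1 staining will match the stages. Among 100 or more Red1-positive nuclei per construct, she should compare the proportions with multiple Zip1 lines.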